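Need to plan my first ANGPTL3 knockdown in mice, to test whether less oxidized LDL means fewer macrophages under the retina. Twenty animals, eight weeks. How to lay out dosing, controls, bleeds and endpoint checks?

I'd randomize ten mice to a validated, mouse-active GalNAc siRNA against Angptl3 and ten to a chemistry-matched nontargeting control, balancing sex, cage and baseline cholesterol. More arms would spread twenty animals too thinly. Start around 3 mg/kg subcutaneously every two weeks, adjusting to the supplier's data. An antisense oligonucleotide is a good alternative if already validated locally, usually dosed weekly.

Settle the model first, because young healthy mice have almost no subretinal macrophages. I'd favor older Apoe or Ldlr knockouts on a Western diet, but confirm accumulation in spare eyes before committing. Use an rd8-free C57BL/6J background and equal cage lighting, since rd8 and light damage both recruit these cells. If counts are too low, laser injury in week seven gives reliable recruitment, though it tests an acute response.

Weigh weekly. Take about 75 µL from the saphenous vein into EDTA at baseline and weeks two and four, after a four-hour fast and within your approved limits. Avoid retro-orbital bleeding, which can injure the eye. Measure ANGPTL3, triglycerides and cholesterol, aiming for at least 70% knockdown at week two. If it falls short, check injection technique and dose before continuing.

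Cholesterol can fall while oxidized LDL stays level if the remaining particles become more oxidized. Whether this happens with ANGPTL3 knockdown is uncertain, so dot blot equal volumes of antioxidant-protected plasma from each bleed for oxidized phospholipids (E06 antibody) and apoB. Judge depletion per mL, reporting E06/apoB separately. Without a fall, unchanged cell counts won't refute your hypothesis, and you may need to reduce oxidation too.

At week eight, collect terminal cardiac blood for oxidized LDL, apoB and ALT, then perfuse with saline and freeze liver for Angptl3 qPCR. Validate the oxidized LDL assay before dosing, since many human kits don't recognize mouse particles. Stain one eye's RPE flatmount with Iba1 and phalloidin, and section the other to confirm cell location and stain oxidized phospholipids. Iba1 also labels microglia, so report the cells as mononuclear phagocytes.

Make blinded counts per mouse your primary endpoint. Ten per group detects only large effects, around 1.3 standard deviations. Knockdown also lowers other lipids, so attributing fewer cells specifically to oxidized LDL will need a later add-back or neutralization experiment.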